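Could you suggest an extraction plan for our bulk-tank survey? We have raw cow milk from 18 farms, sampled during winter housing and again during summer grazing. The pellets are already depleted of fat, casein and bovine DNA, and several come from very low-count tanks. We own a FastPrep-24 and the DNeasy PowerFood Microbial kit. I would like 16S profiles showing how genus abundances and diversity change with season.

Digest the cells before you beat them. Beads alone, however vigorously shaken, tend to underrepresent Staphylococcus and Streptococcus and depress Shannon diversity, while amplicon yields look healthy.

Suspend each pellet in 450 µL Solution MBL with 100 U mutanolysin and lysozyme. The published lysozyme dose is ambiguous; 25 µg/mL final is reasonable, provided you record it and keep it constant. Shake at 350 rpm for 30 minutes at 37 °C. Add 10 µL proteinase K (12.5 mg/mL) and shake for another 30 minutes at 55 °C. Heat at 70 °C for 10 minutes, beat, purify on the column and elute in 35 µL water.

Settle the beating intensity beforehand, since harsher is not always truer. Take a whole-cell mock containing staphylococci, streptococci, Corynebacterium and Gram-negatives through this procedure. Compare 10 seconds at 4 m/s with six 30-second runs at 6.5 m/s, iced halfway, and use whichever lands nearer the known proportions.

Not every lab sees the enzyme benefit, so split one tank's milk and check whether digestion shifts profiles beyond replicate variation.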